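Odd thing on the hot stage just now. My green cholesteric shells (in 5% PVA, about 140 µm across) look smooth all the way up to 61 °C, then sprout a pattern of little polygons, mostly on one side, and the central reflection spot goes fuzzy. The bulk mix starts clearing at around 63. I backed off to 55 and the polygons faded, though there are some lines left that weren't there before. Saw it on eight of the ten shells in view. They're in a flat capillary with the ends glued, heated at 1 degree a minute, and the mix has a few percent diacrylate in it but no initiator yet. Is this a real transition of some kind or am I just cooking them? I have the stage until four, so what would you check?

It's most likely a real, reversible anchoring change. Near clearing, the planar anchoring of the usual 87 to 89% hydrolysed PVA can give way to tilted or perpendicular alignment, buckling the helix into polygonal focal conic domains and blurring the reflection. Uneven shell thickness would explain the one-sidedness, and the leftover lines are probably oily streaks.

Early clearing is the next candidate, since the shells' composition may differ slightly from the bulk. Thermal polymerisation is unlikely at 61 °C without initiator.

Before four, I'd check these in order:

1. Hold at 61 °C for ten minutes. A stable, birefringent pattern suggests anchoring, while rounded patches that stay dark between crossed polarisers suggest clearing.
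2. Cycle between 55 and 61.5 °C twice at 0.5 °C per minute, photographing the same shells. A repeatable onset argues against cooking.
3. Cool to 55 °C and wait twenty minutes. The original green and a sharp spot mean they're fine, even if some lines linger.
4. Save your images. Then, only with shells you can spare, creep up at 0.2 °C per minute until they clear, noting whether any smooth ones simply change later. With that PVA grade, they're likely to burst on cooling back from isotropic.

If the onset drifts, try a fresh capillary with the glue well clear of the suspension and a UV-blocking filter in the lamp path. For smooth shells when you eventually cure them, stay at or below 55 °C, or make them with at least 98% hydrolysed PVA, which largely suppresses the anchoring change.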